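Three DNA variants can label a Chinese pig isolate of Staphylococcus aureus CC398 as human-associated. I read that they recognise the livestock lineage common in Europe and North America, so a separate animal lineage lands in the wrong category.

My other reading concerned scabies. Microscopists usually look for mites, eggs and droppings, but scraping and hatching leave severed legs and broken shells. Slides with only those can be scored negative. Both procedures define their target by its best-known examples.

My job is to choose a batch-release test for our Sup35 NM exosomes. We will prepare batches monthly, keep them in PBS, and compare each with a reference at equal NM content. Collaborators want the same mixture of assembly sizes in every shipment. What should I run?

Certifying a whole mixture is risky if my test recognises only its classic members, since the others can vary unnoticed. Semi-denaturing agarose electrophoresis (SDD-AGE) would show SDS-resistant polymers, my equivalent of intact mites, while losing or blurring small assemblies. I could pass mismatched batches. Unlike mite fragments, dissociated oligomers can't be recovered by rereading.

Batches that agree by SDD-AGE can still differ substantially in small oligomers. I'll therefore fix intact vesicles with 0.005% glutaraldehyde for 15 minutes at 37°C and quench with Tris before adding detergent. After SDS-PAGE and blotting, I'll compare oligomer fractions with the reference. Every run will include exosomes with only soluble NM, since these can yield a cross-linked smear that the corresponding lysate lacks.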